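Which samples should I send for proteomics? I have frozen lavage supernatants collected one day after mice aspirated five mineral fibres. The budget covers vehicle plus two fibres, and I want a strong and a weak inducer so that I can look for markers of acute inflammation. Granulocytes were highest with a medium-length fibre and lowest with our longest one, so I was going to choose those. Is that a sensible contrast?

Hold the shipment until you know that your weak inducer really is weak. Long mineral fibres can produce heavy tissue inflammation with few granulocytes in the wash, perhaps because cells cannot escape congested areas. Your labels could be backwards, and every marker would inherit the mistake.

You need lungs that were never lavaged, taken at the same dose and one-day interval. If none were kept, run matching groups with vehicle and short and long reference fibres. Instil 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Include every lobe, since lesions are patchy. Have someone unaware of treatment grade infiltrates, early granulomas and interstitial thickening against a scale agreed beforehand.

Then pick a fibre that is high on both measures and one that is low on both. Anything with marked lesions and few recovered cells cannot serve as your weak comparator. If the long reference shows up only on slides, distrust the whole lavage order.

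Evidence for such reversals is limited, so your original pair may survive this check.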